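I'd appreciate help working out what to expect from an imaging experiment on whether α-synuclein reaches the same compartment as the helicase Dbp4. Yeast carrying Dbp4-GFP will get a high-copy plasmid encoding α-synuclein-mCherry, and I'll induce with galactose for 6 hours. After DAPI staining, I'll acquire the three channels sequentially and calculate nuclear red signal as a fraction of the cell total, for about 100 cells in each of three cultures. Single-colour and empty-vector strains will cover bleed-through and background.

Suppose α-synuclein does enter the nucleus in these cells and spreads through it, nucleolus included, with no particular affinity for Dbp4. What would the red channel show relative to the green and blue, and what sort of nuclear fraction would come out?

I'd start with where the three signals sit. DAPI marks the bulk chromatin, plus mitochondrial dots, while Dbp4-GFP marks a DAPI-poor nucleolar crescent beside it. A protein spread through the nucleus would cover both.

Could mCherry create or hide that pool? The fusion is roughly 41 kDa, small enough to cross nuclear pores over six hours, so I'd expect slower entry rather than exclusion. Cleaved mCherry could add nuclear signal, which an anti-mCherry blot would reveal, but that wouldn't alter the pattern expected under your supposition.

Then I ask whether errors cancel in the ratio. Expression level does as a simple brightness factor, but high expression also drives α-synuclein into inclusions, enlarging the denominator and lowering the fraction. A DAPI-only mask trims just the numerator, potentially omitting a quarter to a third of the nucleus. I'd therefore combine the blue and green outlines, exclude mitochondrial dots and avoid saturating inclusions. These effects shift the number without changing the picture.

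I'd expect fairly even red across the blue region and green crescent, with no peak following Dbp4, probably alongside a brighter cell rim and cytoplasmic foci. The nucleus occupies roughly 7% of cell volume, so even distribution would give about 5–10% of total red in a z-stack, falling to a few percent where membranes and inclusions hold much of the protein. A single mid-nuclear plane could read roughly 10–20%. That overlap would show access to Dbp4's compartment, without implying binding.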